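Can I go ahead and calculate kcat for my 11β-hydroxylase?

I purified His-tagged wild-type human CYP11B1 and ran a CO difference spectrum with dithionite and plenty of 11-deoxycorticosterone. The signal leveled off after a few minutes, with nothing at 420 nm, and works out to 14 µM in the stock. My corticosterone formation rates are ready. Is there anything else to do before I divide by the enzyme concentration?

Yes, remeasure the stock, because 14 µM is probably low. Even saturated with steroid, CYP11B1 is only partly reduced by dithionite. The rest never binds CO and cancels out on subtraction, so a tidy plateau can still give an inflated kcat.

Dilute fresh enzyme to about 1 µM and replace the steroid with 5 mM Cymal-5, which lets wild-type protein convert completely. Add fresh dithionite, scan, bubble CO gently, and keep scanning against an enzyme-free blank. You want a maximal 448 nm peak with no leftover peak at 392 nm or bump at 420 nm. Only then should you subtract the pre-CO scan. In a 1 cm cell, (ΔA450 − ΔA490) / 0.091, multiplied by your dilution, gives µM.

Alternatively, skip reduction. Add 400 µM 11-deoxycorticosterone to another aliquot, confirm a complete shift to about 392 nm, and use ε393 = 96 mM⁻¹ cm⁻¹. That generic coefficient needs pure protein, and the reading may include inactive heme, but prefer it if CO conversion falls short. Keep the Cymal-5 away from your turnover reactions.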